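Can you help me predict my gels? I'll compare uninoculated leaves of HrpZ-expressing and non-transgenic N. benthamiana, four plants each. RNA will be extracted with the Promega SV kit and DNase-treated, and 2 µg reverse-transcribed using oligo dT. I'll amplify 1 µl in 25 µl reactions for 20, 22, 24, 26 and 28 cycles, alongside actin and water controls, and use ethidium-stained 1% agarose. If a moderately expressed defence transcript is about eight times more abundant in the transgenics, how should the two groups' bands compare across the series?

I'll start by turning the abundance difference into cycles. Eightfold is three doublings, or about three and a half cycles at realistic efficiency. That is between one and two steps in your series.

Next I want to know whether the series covers the useful range. Assuming a 20 µl reverse transcription, each PCR receives cDNA from 100 ng of RNA, which might contain roughly ten thousand to a hundred thousand copies of a moderately expressed transcript. A visible ethidium band needs a few nanograms, or around ten billion molecules of a typical product. That takes roughly 20 to 24 cycles, so your window is well placed, although the stronger samples may begin to plateau near the end.

I also wonder about genomic DNA, because it could give bands in both groups and the water control wouldn't reveal it. However, the RNA is DNase-treated and the N. benthamiana genome is large, at about 3 Gb. Even a generous 0.1 to 1 ng of surviving DNA per reaction supplies only tens to hundreds of copies. That is far below the expected cDNA input and would give at most a trace at 28 cycles. A no-RT reaction would confirm this, but I don't expect carry-over to change the comparison.

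I therefore expect the transgenic bands to appear about three to four cycles earlier and to be clearly brighter through the early and middle cycles. For example, they might be visible at 20 to 22 cycles, with the non-transgenic bands appearing at 24 to 26. A transgenic band at 22 should resemble a non-transgenic band at about 25 or 26. The gap should narrow by 28 if the transgenic reactions plateau, so compare the lanes before that point. Actin should match between groups at unsaturated cycles, and the water lanes should be blank.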